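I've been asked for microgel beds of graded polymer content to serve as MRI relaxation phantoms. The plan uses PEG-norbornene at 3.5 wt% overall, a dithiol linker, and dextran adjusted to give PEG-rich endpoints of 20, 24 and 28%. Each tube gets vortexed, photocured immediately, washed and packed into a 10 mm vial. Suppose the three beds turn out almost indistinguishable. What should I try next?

My first impulse would be to spread the endpoints further. But those numbers belong to liquids that have finished separating, and I would be locking mine in place just after shaking them. Whenever a process stops a system before it settles, the product can resemble what went in more than what equilibrium predicts.

Here the vortexer probably blends the two phases in part, and the lamp captures that state. All three tubes contain the same amount of PEG, so I would in effect have made one phantom three times. I might then blame the scan for missing a difference that was never there, and more extreme endpoints would waste another round.

With immediate curing, pellet polymer content rises roughly linearly with overall PEG and doesn't follow the PEG-rich endpoint. So my next series would be 2.2, 3.5 and 5.3% overall. It needs that breadth because the response is less than proportional. The phase diagram would serve to choose enough dextran to keep each recipe well within the two-phase region, with the dextran-rich phase in excess.

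I'll keep the interval before curing short and identical, since a wait of around half an hour can raise the content. Before booking the scanner, I'll run thermogravimetry on washed, swollen, identically packed pellets, dividing the mass lost at about 350–425 °C by the wet mass. A straight line against overall PEG, intercept included, will let me interpolate the recipes.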